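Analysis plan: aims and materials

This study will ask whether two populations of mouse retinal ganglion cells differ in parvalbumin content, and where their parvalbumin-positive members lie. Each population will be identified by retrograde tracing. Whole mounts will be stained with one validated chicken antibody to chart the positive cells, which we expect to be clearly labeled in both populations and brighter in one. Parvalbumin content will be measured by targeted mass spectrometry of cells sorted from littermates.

Analysis and rationale

We will use the single stain as planned. In each whole mount, traced cells will be scored as positive or negative against background, and their positions will be recorded relative to the optic nerve head. Strongly and moderately labeled cells will count equally. For the abundance comparison, we will normalize the mass spectrometry values to total protein and compare populations, treating independent sorted preparations as replicates.

A second antibody, with fluorophores swapped in reporter-free tissue, would be called for if the claim about content rested on image brightness. Parvalbumin stains can label the same ganglion cells while disagreeing about whether the large ones are bright or dim. In this design, however, content comes from mass spectrometry, which does not depend on the antibody or its imaging channel. The stain has only to locate clearly labeled cells, and one validated antibody does that.

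No additional staining is therefore scheduled. We will draw the maps from the chicken stain and report the abundance comparison from the sorted cells.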